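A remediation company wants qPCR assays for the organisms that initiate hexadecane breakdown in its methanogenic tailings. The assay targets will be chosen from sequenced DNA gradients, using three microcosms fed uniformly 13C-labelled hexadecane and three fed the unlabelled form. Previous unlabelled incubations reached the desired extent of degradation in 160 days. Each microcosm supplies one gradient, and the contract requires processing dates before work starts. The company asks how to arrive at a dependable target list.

Choose targets from gradients matched by conversion, scheduling unlabelled harvests for days 144, 160 and 184 and labelled harvests for days 168, 224 and 272.

To see why, define conversion as X = (M − B)/(12.25N), where M is methane, B is substrate-free methane and N is hexadecane added, all in moles. New DNA accumulates as substrate is consumed, so both labelling and community composition depend on X.

Suppose controls follow X = f(t) and labelled microcosms roughly follow f(t/s). Equal conversion then requires labelled time sT for control time T. Ordinary isotope effects suggest that s is almost 1, yet on fully labelled hexadecane it can be around 1.5. Sampling everything on day 160 could therefore miss the degraders and misdirect the assays.

Because s is poorly established, bracket it with 1.05T, 1.4T and 1.7T, while the predictable controls need only 0.9T, T and 1.15T. Measure X at each harvest to check s and select the nearest pairs. Shortlist taxa enriched in heavy fractions within those pairs, distrusting any seen only after the plateau, when cross-feeders also carry label.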